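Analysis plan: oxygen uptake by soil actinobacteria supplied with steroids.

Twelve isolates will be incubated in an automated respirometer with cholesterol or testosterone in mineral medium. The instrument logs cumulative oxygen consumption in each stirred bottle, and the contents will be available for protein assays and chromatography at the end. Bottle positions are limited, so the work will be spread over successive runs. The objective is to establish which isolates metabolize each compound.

No isolate–steroid pair will be classed as negative until it has been run without carrier, with methyl-β-cyclodextrin and with tyloxapol. A baseline oxygen trace under one formulation may reflect inadequate delivery to capable cells. The carriers cannot stand in for each other, and neither aqueous solubility nor activity on the other steroid identifies the right one.

1. Carrier tolerance will be established on a known growth substrate for each isolate. Initial ranges will be 0.5–1.5% cyclodextrin and 0.05–0.5% tyloxapol, for use with 0.5–1 mM steroid.

2. All pairs, regardless of gene content, will first be run with cyclodextrin. Later runs are reserved for testing every negative both with tyloxapol and without carrier.

3. Each formulation will have an inoculated steroid-free bottle and an uninoculated steroid bottle. Oxygen uptake in the former will be subtracted from the test trace, so that respiration of carrier or cell reserves is not credited to steroid.

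4. Traces will be confirmed at harvest. Net growth equals protein with steroid minus protein without it. Fraction removed equals 1 − (steroid in culture ÷ steroid in uninoculated bottle). Whole cultures will be extracted and examined for metabolites.

5. Pairs that remain negative will be repeated in all three formulations with an additional growth substrate. These will be judged by chromatography, since that substrate also drives oxygen uptake.

6. Results will be listed with their conditions as growth on steroid alone, complete removal without demonstrated growth on it, transformation to accumulating metabolites, or not detected under the conditions tried. Sole-carbon use requires both net growth and removal without added substrate. One reproducibly positive formulation is sufficient, so formulations will not be averaged.

Carrier dependence is documented for few strains, and no frequency is assumed. It will be assessed from the retests. Isolates lacking the necessary enzymes will stay negative in every formulation.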